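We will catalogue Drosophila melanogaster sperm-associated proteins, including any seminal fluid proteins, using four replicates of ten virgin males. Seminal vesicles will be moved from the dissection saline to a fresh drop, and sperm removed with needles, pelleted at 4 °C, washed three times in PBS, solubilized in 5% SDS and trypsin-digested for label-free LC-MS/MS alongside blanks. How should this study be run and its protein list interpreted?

The material begins in the seminal vesicles, upstream of where sperm meet most accessory gland secretion during ejaculation. Seminal fluid proteins could nevertheless leak from a nicked gland and stick to sperm by charge. To dominate the result, they would have to survive transfer to the fresh drop, reach sperm still enclosed in the vesicle or newly released, and remain bound through three washes at physiological salt. Transfer greatly reduces exposure, and washes leaving roughly a tenth of the liquid each time dilute free protein about a thousandfold. Weak ionic binding should also reverse. Traces of very abundant proteins may persist, but wholesale artifactual coating is unlikely. A parallel high-salt wash would test any especially important candidate.

Needle removal can also bring along vesicle epithelium, which would pellet with sperm and would not appear in blanks. With clean dissections this should be a minor component, and microscopy can confirm that. In the other direction, washing removes loosely attached proteins, while incomplete extraction and digestion can underrepresent membrane proteins and the small, basic proteins of the compact nucleus. These losses limit completeness without undermining the proteins that are found.

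The study can proceed as planned. Vesicles should be separated from intact accessory glands, rinsed and opened only in the fresh drop. Pellets should be heated in SDS with a reducing agent and alkylated, and the SDS removed by a trapping column or bead cleanup before trypsin is added. A reasonable list would use a 1% false discovery rate and require detection in at least three replicates, well above blanks. It should be read as proteins that remain with washed seminal vesicle sperm, and reproducible seminal fluid proteins belong on it as likely associated before mating. Their presence alone does not establish specific binding, tissue of origin or function, and absence does not exclude binding after ejaculation.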